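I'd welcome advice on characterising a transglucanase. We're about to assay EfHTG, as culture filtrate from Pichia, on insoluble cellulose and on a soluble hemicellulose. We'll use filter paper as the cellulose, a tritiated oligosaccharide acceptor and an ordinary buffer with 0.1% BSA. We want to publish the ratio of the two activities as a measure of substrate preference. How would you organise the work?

Start by finding out how much that ratio depends on BSA. With your recipe, expect paper activity well below what percent-level BSA allows, and soluble activity that is about the same either way. The enzyme would look less capable on cellulose than it can be.

Cross the two donors with two BSA levels, 0.1% and 3% (w/v), using a single enzyme batch and a single form of paper. Run three replicates of each combination, plus heat-inactivated blanks. At each level, divide blank-corrected paper activity by blank-corrected soluble activity.

A gain on paper alone calls for a BSA titration, after which you should try the smallest concentration that gets close to the maximum. Gains on both donors call for titrating both to see whether the ratio changes. With no gain on paper, stay with 0.1% and investigate the accessibility of your cellulose. If you can't spare material for this, put 3% in every reaction.

A higher ratio need not be closer to what happens in the plant, so publish it as an in vitro value with its BSA concentration and paper treatment.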